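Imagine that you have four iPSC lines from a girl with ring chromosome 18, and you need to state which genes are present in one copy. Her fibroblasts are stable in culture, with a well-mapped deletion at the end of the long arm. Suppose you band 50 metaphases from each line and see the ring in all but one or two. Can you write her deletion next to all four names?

Think about what you have actually measured. You know the dosage in her fibroblasts, and you know that dividing iPSCs contain a ring. Neither gives you the dosage in those iPSCs. Fresh losses and gains can turn up along that chromosome even with counts as reassuring as these, and your four lines may differ from each other. The likely explanation is that sister chromatid exchange produces rings that break, though that isn't settled.

Wouldn't you see it down the microscope? Banding can badly understate these changes. Whether it can miss a large one altogether is less certain, since that evidence rests on a single line. You can check in yours by laying the spreads beside an array.

So whenever you harvest for an experiment, keep DNA, and run a copy-number array for each line. Given a calibrated signal and a two-copy reference, raise two to the log2 ratio and double it to get mean copies. Write her deletion beside the lines that match her profile. For the others, start by relabelling them from their own arrays.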